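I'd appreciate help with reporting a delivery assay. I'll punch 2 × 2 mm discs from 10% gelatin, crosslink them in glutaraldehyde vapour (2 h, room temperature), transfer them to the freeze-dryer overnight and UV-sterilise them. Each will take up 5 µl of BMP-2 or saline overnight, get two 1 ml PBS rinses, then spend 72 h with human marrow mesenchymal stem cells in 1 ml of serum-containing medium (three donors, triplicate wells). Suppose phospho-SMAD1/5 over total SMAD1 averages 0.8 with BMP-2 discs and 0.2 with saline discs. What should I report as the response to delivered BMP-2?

The first thing your cells meet is a disc that has been in glutaraldehyde without a quench, so I considered whether they spend three days being poisoned. Overnight vacuum removes much of the free aldehyde, and two rinses remove more. What remains comes from about 6 µl of gel and enters 1 ml of medium rich in amino acids and serum protein, which scavenge it. Serious toxicity is unlikely, and the saline discs carry the same exposure. Bound aldehydes may trap some BMP-2 during loading, but that only changes how much the disc delivers.

Within about an hour of BMP-2 reaching them, the cells phosphorylate SMAD1/5. Over the following hours they make SMAD6 and noggin, which damp the response. Could the signal be over by 72 hours? Phospho-SMAD turns over quickly once receptors stop signalling, so a ratio of 0.8 against 0.2 indicates that the pathway is still being driven at harvest. Feedback may have lowered it from an earlier peak, but would not create that difference. Serum and the cells' own BMPs contribute to the baseline in both groups. Lyse promptly on ice with phosphatase inhibitors to preserve that state.

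Report that BMP-2-loaded discs raised phospho-SMAD1/5 relative to total SMAD1 about fourfold over saline discs at 72 hours, from 0.2 to 0.8, a difference of 0.6. Give the loaded dose and the paired values for the three donors. This supports delivery of biologically active BMP-2, with the fourfold figure describing the response at that time point.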